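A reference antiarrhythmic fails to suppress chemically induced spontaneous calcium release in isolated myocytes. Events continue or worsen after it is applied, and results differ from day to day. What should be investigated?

First suspect a challenge so strong that calcium overload is irreversible before the drug acts. Investigate in this order:

1. Check dose and timing. Use the lowest inducer concentration giving reproducible events, and pretreat with the antiarrhythmic for 10 to 15 minutes. If you use veratridine in paced cells, sodium accumulates with each beat, so titrate from nanomolar levels (about 20 nM for adult mouse).
2. Match the mechanism. Ranolazine suits late sodium current triggers, but may not counter direct ryanodine receptor activation.
3. Standardize the cells. Use initially quiescent rods, with fixed temperature, bath calcium, pacing and time since isolation.
4. Verify delivery. Make fresh stocks, match solvent, and measure perfusion delay.
5. Reduce illumination and dye loading, since phototoxicity provokes release.

Within one preparation, compare vehicle, pretreatment and late addition at two inducer concentrations. Protection only with pretreatment or the weaker challenge implicates overload. If neither helps, try a direct antagonist, such as tetrodotoxin for veratridine or propranolol for isoproterenol.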